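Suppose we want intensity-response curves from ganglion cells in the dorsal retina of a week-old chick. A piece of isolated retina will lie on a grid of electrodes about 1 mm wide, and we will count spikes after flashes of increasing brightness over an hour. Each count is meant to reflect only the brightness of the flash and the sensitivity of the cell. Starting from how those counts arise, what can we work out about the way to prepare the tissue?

Cut a rounded piece from retina that has never folded, even if it ends up smaller than you wanted.

To see why, note that a spike count depends on the state of the tissue as well as on the flash. In birds, slight mechanical injury can start spreading depression, a depolarising wave that suppresses responses. Its arrival time is t = d/v, where d is the distance from the injury and v is a few millimetres per minute. With d at 1–2 mm, t is around a minute or less. No practical margin can therefore shield the electrodes, and a wave late in the series could pass for a weak response to bright light.

It follows that we must remove the likely triggers, which are corners, folds and grip marks. An ordinary square supplies four corners, and raised magnesium does not reliably neutralise them. Losing area costs some cells, whereas keeping a trigger can cost all of them. The procedure follows from this.

1. Limit injury by opening the eye with few cuts, under infrared, in oxygenated, high-magnesium Ringer. Halve it dorsoventrally and take out the vitreous.
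2. Cut a central dorsal slab about 4 mm square through all layers, avoiding the pecten, optic disc and area centralis.
3. Flatten it ganglion-cell-side down on filter paper rested briefly on absorbent tissue. Strip the sclera, choroid and pigment epithelium, resubmerge, and free the retina.
4. Exclude everything that folded, and cut about 2–3 mm from what remains.
5. Round each corner before transfer, and sketch the orientation, since a notch would restore corners.
6. Spoon the piece into the chamber, steadying its edge with forceps, then smoothly trim off what they damaged.
7. Brush it into position, ganglion cells down. Wick it, and cover it with Ringer immediately when it meets air.
8. Allow about 30 minutes for attachment, and perfuse at 37 °C with normal-magnesium Ringer.

The premise about corners is a practical observation of unmeasured size. Check each piece with repeated identical flashes, and trace any milky front back to its source so that you can correct the next cut.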